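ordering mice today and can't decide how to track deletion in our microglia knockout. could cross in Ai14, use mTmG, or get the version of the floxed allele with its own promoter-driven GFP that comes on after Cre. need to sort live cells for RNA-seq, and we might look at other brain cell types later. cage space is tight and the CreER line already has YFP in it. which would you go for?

I'd order Ai14, because tdTomato is bright, sorts cleanly from your YFP and works in neurons and other glia. It reports Cre activity, though, so you'll need to verify deletion separately.

1. Ai14 recombines more readily than many floxed alleles, and can switch without tamoxifen in Cx3cr1-CreER mice. Pilot it with and without tamoxifen, and measure loss of the floxed exon by genomic qPCR in sorted cells.
2. The GFP allele is better if cage space rules out another cross, since it reports recombination at your gene. However, green cells may retain one intact copy, expression may vary between cell types, and separating GFP from YFP needs suitable filters or a spectral sorter. Ask your flow core before choosing it.
3. I'd skip mTmG, which needs the extra cross and also gives you the GFP overlap.

To save cages, keep Ai14 homozygous in your floxed breeders, first checking that your gene isn't near Rosa26 on chromosome 6. If the pilot shows nearly complete deletion, you can drop the reporter and sort on YFP, CD11b and CD45.

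For RNA-seq, wait about four weeks after tamoxifen so labelled monocytes turn over, and keep dissociation cold to limit activation. Use tamoxifen-treated, CreER-positive controls, because the Cx3cr1 knock-in removes one copy of that gene.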